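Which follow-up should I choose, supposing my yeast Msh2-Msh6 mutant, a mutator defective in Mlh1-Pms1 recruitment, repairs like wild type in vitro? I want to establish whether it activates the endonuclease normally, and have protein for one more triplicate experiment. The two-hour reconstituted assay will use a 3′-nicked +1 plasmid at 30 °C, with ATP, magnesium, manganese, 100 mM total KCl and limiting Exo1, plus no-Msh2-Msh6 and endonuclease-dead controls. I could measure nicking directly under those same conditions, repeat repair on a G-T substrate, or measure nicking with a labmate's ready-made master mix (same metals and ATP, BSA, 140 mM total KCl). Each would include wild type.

A mutator that recruits Mlh1-Pms1 poorly yet repairs normally in a tube either activates the endonuclease well enough or is being flattered by the assay. What could produce wild-type repair despite weak activation?

Repair that bypasses the endonuclease would show up in the endonuclease-dead control, and activity independent of mismatch recognition, which manganese can encourage, would show up without Msh2-Msh6. Assuming both are low, two explanations remain. A two-hour endpoint with limiting Exo1 could hide slower nicking. Also, 100 mM KCl could stabilize protein and DNA contacts that fail at higher ionic strength, partly rescuing the very interaction your mutation weakens.

Repair of a G-T substrate keeps both problems and mainly asks about mismatch specificity. Direct nicking under the same conditions is more attractive, because it removes the downstream steps and changes nothing else. But suppose the mutant matched wild type again. Would you believe that it activates normally? The permissive buffer would explain both results, and your protein would be gone.

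The labmate's mix also measures nicking directly, but at a salt concentration closer to physiological ionic strength, where a weakened interaction is more likely to matter. Equal nicking there would be stronger evidence of normal activation. A deficit would fit the mutator phenotype, although it would not tell you whether salt or the endpoint had concealed it in the repair assay. That ambiguity is tolerable, since your question is whether activation is normal.

Could the mix itself create a misleading deficit? The metals and ATP are unchanged, BSA is generally a benign stabilizer, and wild type experiences the same buffer. The practical risk is that higher salt suppresses both proteins until no comparison is possible.

Choose nicking in the 140 mM master mix. Before committing the mutant, run a short time course with wild type alone, against a reaction lacking Msh2-Msh6. If it gives clear dependent nicking, run the triplicate at a time when that signal is still rising. If it does not, dilute to the highest salt that supports a clear signal and compare them there.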